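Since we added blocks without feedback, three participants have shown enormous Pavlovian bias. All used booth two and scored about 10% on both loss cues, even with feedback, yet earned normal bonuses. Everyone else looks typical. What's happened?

Most likely, booth two has the two loss cues swapped between the task and the scoring, perhaps from a file changed during the update. Scoring 10% on both suggests they learned the opposite mapping to about 90%, and normal bonuses suggest the task was rewarding it. Real Pavlovian bias would hurt go-to-avoid but help nogo-to-avoid.

1. In their raw logs, check which response actually avoided losses for each image. If it is the opposite of what your analysis calls correct, you have confirmed the mismatch.

2. Compare booth two's condition file, image files and counterbalancing codes with a working booth's. Replace the faulty copy and do a test run before anyone else uses it.

3. Rescore from the contingencies they actually experienced, and check every booth two session since the update. The data should be usable if each person had one consistent cue per condition. If the mapping proves correct, check whether the displayed loss and neutral feedback were swapped, and whether a bonus floor hid the losses. In that case, exclude those sessions.

4. Check the bias formula too. Equally low scores on both loss cues should cancel in an action by valence interaction on accuracy, so an enormous value suggests you are computing win minus loss accuracy, or using a model distorted by the mislabelling.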